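A membrane bulge on an antibiotic-treated bacterium usually swells and bursts within minutes. Under gentle flow, some bulges come loose, stop growing and linger. This probably explains part of their longer survival during perfusion, which is easily credited to a substance in the medium.

An aerogel implant in a tissue section can likewise be carried off its slide during staining, possibly because it barely touches the adhesive. The empty space looks like resorption. Each time, liquid moves something, and the move is read as biology.

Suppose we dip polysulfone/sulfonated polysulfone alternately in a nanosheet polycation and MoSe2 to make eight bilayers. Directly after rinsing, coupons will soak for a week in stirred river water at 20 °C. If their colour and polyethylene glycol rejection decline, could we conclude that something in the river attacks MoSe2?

We could be misreading a physical departure here as well. The fresh coating is the attached object, and stirred water supplies the flow. Any peeling would exaggerate chemical damage. This is only suspected for MoSe2, but never-dried MoS2 multilayers can peel from this support in plain water. Partial drying prevents visible loss of those films, probably by closing gaps beneath them, so test it here.

1. Dry half the rinsed coupons at 60 °C for 10 minutes before immersion. Avoid complete drying, which sacrifices the support's permeability.
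2. Stir dried and undried coupons in pure water for a week.
3. Compare before-and-after photographs and rejection, and look for floating film.
4. Run the river test with the mildest drying that keeps coverage intact, alongside pure-water controls.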